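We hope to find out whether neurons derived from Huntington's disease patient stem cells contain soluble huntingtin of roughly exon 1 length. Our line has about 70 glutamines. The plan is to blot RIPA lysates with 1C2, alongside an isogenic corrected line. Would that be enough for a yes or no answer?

Your only probe targets polyglutamine, so a blank would settle nothing. In truncated 140Q knock-in mouse brain, 1C2 misses this fragment on blots where mEM48 finds it. That pattern varies between labs and isn't established for human neurons or shorter repeats. Still, begin with mEM48 at 1:50 on nitrocellulose, as PVDF can lose the fragment. Check detection with a 70Q exon 1 control, probing duplicate lanes with 1C2. Answer yes only for a band level with that control and absent from your corrected line, and otherwise report "not detected."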